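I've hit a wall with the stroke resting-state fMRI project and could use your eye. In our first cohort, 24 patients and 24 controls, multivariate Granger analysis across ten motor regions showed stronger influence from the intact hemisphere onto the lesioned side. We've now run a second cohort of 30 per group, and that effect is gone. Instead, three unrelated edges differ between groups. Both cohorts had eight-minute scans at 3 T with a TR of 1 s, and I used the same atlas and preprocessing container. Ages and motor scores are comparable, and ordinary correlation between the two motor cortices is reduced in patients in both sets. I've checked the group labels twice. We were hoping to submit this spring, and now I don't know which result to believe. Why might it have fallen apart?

Most likely the first effect was a chance finding or an overestimate, and the three new edges may be too. Ten regions give 90 directed edges, each noisily estimated from eight minutes of BOLD, so samples this size readily produce different winners. I wouldn't trust either directed result yet.

First, compare the original effect's size and confidence interval across cohorts, and test the group by cohort interaction. A similar estimate with a wide interval suggests low power, whereas a tight interval around zero argues against the effect. Then split each scan in half. If edges disagree within people, the measure is too unreliable.

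The next suspect is haemodynamic delay. Stroke can delay BOLD on the lesioned side by seconds, making the intact hemisphere appear to lead. Map those lags and see whether they track the Granger effect, then compare lesion territory, time since stroke and arterial stenosis between cohorts. Check head motion and lesion overlap with your regions too, and rerun without the worst cases.

For spring, I'd build the paper around the replicated reduction in interhemispheric correlation, after checking that it survives lag correction. Pool the cohorts for one summary measure of intact to lesioned influence, adjusting for cohort, motion and lag, and report it as exploratory alongside the failed replication.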